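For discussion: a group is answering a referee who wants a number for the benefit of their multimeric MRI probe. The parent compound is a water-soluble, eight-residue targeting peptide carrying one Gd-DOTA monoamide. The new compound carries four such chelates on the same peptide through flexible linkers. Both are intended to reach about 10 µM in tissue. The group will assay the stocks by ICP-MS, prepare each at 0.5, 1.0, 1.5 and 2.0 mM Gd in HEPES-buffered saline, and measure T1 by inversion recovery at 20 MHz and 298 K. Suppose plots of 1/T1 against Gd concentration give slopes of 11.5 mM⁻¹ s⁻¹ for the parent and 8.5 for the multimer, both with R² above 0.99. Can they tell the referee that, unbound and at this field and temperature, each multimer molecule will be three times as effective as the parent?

The arithmetic works, since four chelates at 8.5 give 34 per molecule, and 34 divided by 11.5 is about three. But a slope reports how efficiently Gd relaxes water in whatever state it adopts in the tube, and here that depends strongly on tumbling. We need both slopes to describe separate molecules.

That makes the parent surprising. A small Gd-DOTA monoamide typically gives about 4 to 5 mM⁻¹ s⁻¹ under these conditions, and on a short peptide we might expect 6 to 8. Flexible linkers can explain why the multimer reaches only 8.5, but they hardly explain why the smaller compound reaches 11.5.

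Could we have the concentrations wrong? ICP-MS counts Gd directly, so peptide water content and counterions do not matter. Free Gd would escape that check, but its relaxivity is only around 10, so a trace could not produce this slope. HEPES-buffered saline offers no protein to bind. An unusually rigid or well-hydrated parent is possible, although the multimer shares its peptide and chelate.

Self-association is harder to dismiss. We would be measuring the parent at 50 to 200 times its intended concentration, and a soluble peptide can form clear solutions of slowly tumbling assemblies. The multimer is four times more dilute at equal Gd, and its extra hydrophilic chelates may discourage assembly. Does the R² protect us? No, because if assembly is largely established below 0.5 mM, all four points can still lie on a straight line. If the dispersed parent had an illustrative relaxivity of 7, the advantage would be nearly fivefold.

So we should not give the referee that factor yet. Aggregation is unproven, but I am fairly confident the risk warrants measuring both compounds down to 10 µM of molecule against a matched buffer blank. The parent should add roughly 0.07 to 0.12 s⁻¹ to a typical background near 0.35 s⁻¹, which careful inversion recovery can resolve. We then report the ratio from those dilute measurements.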